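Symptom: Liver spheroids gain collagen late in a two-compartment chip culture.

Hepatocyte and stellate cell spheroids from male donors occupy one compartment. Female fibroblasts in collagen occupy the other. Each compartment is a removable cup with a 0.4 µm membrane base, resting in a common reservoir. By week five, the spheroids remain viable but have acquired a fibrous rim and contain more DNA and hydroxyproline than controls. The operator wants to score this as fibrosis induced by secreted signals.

Possible cause: The rim may contain fibroblasts from the other cup. A fine membrane does not guarantee separation over weeks, and a common floor offers a possible route. Incoming cells bring DNA and make collagen, which bulk assays would credit to the spheroids. Support comes from limited microscopy in standing inserts, and findings elsewhere are mixed, so confirm it on your device.

Deciding test: Image the spheroids undisturbed, then section them with the rim intact. Use X and Y chromosome probes to look for XX cells. Run source gel and unexposed spheroids alongside, since sectioning can remove a chromosome signal. Collagen staining cannot tell visitors from resident stellate cells.

Supporting checks: Stain the reservoir floor and both sides of each membrane for nuclei. In new runs, inspect weekly and include an empty recipient cup. Even if that cup stays clean, test the spheroids.

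Remedy: State how many chips show crossover and analyze with and without them. Try suspending the cups or changing reservoirs at each feed, then retest. See whether filtered conditioned medium reproduces the rim. Until origin is settled, report increased collagen with contact not excluded.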